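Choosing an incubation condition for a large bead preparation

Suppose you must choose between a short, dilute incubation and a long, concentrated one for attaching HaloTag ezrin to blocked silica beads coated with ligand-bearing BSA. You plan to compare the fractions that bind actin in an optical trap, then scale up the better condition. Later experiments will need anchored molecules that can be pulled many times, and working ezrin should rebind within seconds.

A binding fraction comes from touching beads to a filament and recording which ones hold on, whatever supplies the link. Beads of this kind can hold on once after exposure to the fusion even without ligand. The condition with more binders therefore need not have more anchored ezrin. The effect has only been noted in passing, so measure it under each condition.

1. Pair each preparation with ligand-free beads given the same blocking, full fusion concentration, incubation time and washes. Leaving out ezrin would conceal any adsorbed active protein.

2. Examine roughly 50 to 100 beads per set. Extend each test past the first event by about ten ordinary waiting times.

3. Tabulate silent, single-event and repeating beads separately.

Where ligand-free beads repeat, try improving washing or blocking before ranking that condition. Where they are silent and coupled singles are rare, use the ordinary fraction with an upper bound on background. Where they bind once and coupled beads repeat, rank by beads with at least two events. This is not a proven correction, so report both rankings, and scale up the condition that supplies enough repeating beads while keeping occupancy low enough for single-molecule work.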